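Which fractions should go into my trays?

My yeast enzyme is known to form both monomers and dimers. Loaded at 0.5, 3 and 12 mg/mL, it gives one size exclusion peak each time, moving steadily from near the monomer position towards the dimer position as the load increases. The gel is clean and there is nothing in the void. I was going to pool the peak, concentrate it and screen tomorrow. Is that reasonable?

Best answer: Yes, go ahead. Ageing some protein and separating it again just before setup is useful when monomer and dimer give two resolved peaks and interconvert over days. In that case, fresh pools are different samples and only one may crystallize.

Your single peak moves with concentration, which points to exchange faster than the column can separate. Its front and back would quickly become the same mixture at the same concentration. Pool the peak and screen normally, recording the protein concentration because it sets the proportion of dimer.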